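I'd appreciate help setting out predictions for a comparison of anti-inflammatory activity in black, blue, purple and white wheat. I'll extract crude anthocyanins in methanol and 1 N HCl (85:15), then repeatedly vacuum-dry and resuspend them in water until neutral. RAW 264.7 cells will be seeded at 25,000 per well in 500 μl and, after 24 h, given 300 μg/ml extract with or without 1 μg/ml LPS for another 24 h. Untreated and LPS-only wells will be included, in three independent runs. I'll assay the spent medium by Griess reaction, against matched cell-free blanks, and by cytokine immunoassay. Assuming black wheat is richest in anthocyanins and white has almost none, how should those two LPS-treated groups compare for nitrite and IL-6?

Your cells meet the extract and LPS together, so the first few hours matter most, as inflammatory signalling switches on IL-6 and inducible nitric oxide synthase. Anthocyanins decay over hours in warm, neutral medium, and little may remain intact by harvest. However, they are present during induction, their phenolic breakdown products can also be active, and nitrite and IL-6 accumulate, so early inhibition should still show at 24 hours.

The cells could also secrete less simply because they are injured. Repeated drying removes the methanol and nearly all the acid, and 300 μg/ml of crude extract probably supplies anthocyanins only in the micromolar range, roughly speaking. Substantial killing specific to black wheat is therefore unlikely, and a viability reading on the remaining cells would confirm that. Pigment does absorb near the Griess wavelength, but your matched blanks deal with it.

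I would predict lower nitrite and lower IL-6 with black wheat than with white, with both probably remaining above untreated levels. White wheat should lie nearer the LPS-only wells, although its colourless phenolics may give some suppression. For the same reason, attribute the difference to the black wheat extract as a whole, with anthocyanins as likely contributors.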